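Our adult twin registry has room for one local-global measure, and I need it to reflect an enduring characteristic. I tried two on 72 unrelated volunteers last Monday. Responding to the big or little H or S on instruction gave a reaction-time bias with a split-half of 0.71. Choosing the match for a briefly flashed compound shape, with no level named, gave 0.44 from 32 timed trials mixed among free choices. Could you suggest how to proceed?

Most people would take the letters for their 0.71, but agreement within Monday's session can include Monday's passing state. Instructed bias typically retests at just 0.3-0.4, whereas undirected matching can approach 0.7, even as a reaction-time difference.

Choose matching provisionally. Its 0.44 becomes 0.61 under 2h/(1+h), an estimate too rough with so few trials to bound repeatability. Because evidence on timed matching is sparse, rerun both tasks next Monday, bootstrap volunteers, and let the between-session correlations determine which enters the registry.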